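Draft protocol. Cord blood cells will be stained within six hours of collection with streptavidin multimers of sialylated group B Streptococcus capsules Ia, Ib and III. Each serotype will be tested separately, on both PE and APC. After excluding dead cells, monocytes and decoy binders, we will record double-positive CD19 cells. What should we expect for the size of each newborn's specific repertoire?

Comments. The draft equates carrying a label with being the intended target. A label is only known to be exclusive among the things it has been tested against, and elsewhere it may collect others. The dye QUMA-1, for instance, reports folded RNA in human cells but also lights up DNA in fixed malaria parasites, exaggerating their RNA signal.

The competing target here is a set of B cells that bind multiple serotypes, apparently using Siglec receptors to hold sialic acid. Their abundance in cord blood needs measuring, but suspect an overestimate, with the same cells credited to all three repertoires. Since they are B cells binding the sugar itself, the dump, decoy and second colour won't remove them. Amend the draft as follows.

1. After surface staining, add 10 µg/mL anti-Siglec-9, starting with 15–20 minutes on ice.
2. Add all three probes together, each in a unique colour pair, for 30 minutes on ice.
3. Run an unblocked aliquot alongside. Blocking should reduce cross-reactive cells and preserve single-serotype ones.
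4. Count only cells positive for their assigned two fluorochromes and negative for every other probe colour.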